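To place a marker on a wheat chromosome, you ask whether it survives in a line missing the end of that chromosome. One standard line, 1AL6, retains markers that it should have lost, possibly because the material moved to another chromosome, so those markers get mapped too near the centromere. A stock's accepted description can leave out something that decides your result.

Now let's turn to mice.

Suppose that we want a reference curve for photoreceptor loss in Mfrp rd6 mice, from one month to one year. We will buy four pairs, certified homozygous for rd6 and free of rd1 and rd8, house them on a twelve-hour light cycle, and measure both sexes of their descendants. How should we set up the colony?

We too are letting a short description stand for a whole genome. Whatever else an established stock carries will be inherited along with it, and credited to the feature on its label.

Our certificate corresponds to the wheat line's recorded breakpoint. A second retinal mutation would be the unrecorded material, and it would make MFRP loss look too destructive. In wheat you can switch to consistent lines, whereas here you can also breed the trouble out.

You couldn't guess which mutation to look for, so write this down. A commercial rd6 colony can carry Pde6b rd10, which lies in exon 13, beyond the reach of an exon 7 assay for rd1. Two carriers produce one-quarter homozygotes on average, and those lose their outer nuclear layer by six weeks. Sequence exon 13 in all eight founders, and pair only noncarriers. Then scan the first litters by optical coherence tomography at four and six weeks, looking for a subset with severe thinning or detachment.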